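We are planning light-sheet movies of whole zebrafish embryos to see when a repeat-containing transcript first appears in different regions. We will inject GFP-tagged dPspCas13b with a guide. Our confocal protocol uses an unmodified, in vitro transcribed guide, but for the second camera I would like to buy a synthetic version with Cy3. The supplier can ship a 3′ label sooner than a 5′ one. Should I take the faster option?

Wait for the 5′ label. In a PspCas13b guide, the 5′ end is the spacer and the 3′ end is the direct repeat. Cy3 on the repeat can abolish labeling in embryos even with a good spacer, leaving your movies without transcript spots. With Cy3 on the spacer end, expect better signal-to-noise than your transcribed guide gives. Slower degradation may account for that gain, or chemical synthesis itself may. Measure transcript appearance on the GFP camera, since Cy3 guides also form nonspecific cytoplasmic spots. Order 5′ Cy3 with the repeat left native.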